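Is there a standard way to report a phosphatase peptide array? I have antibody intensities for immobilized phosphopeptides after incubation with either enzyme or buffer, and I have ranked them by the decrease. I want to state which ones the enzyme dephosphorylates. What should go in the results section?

Report them as candidates until you have shown dependence on catalysis, checked for retained enzyme and detected product. A decrease alone could mean that bound protein is shielding the epitope.

Run an inactive mutant at equal concentration, and follow up spots that both proteins reduce, since mutants can trap substrates. Probe for the enzyme on the array. Strip treated and buffer arrays with urea before staining, and read recovered signal as shielding. Then confirm by an HPLC time course that soluble hits and a known substrate yield product while a random non-hit does not.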